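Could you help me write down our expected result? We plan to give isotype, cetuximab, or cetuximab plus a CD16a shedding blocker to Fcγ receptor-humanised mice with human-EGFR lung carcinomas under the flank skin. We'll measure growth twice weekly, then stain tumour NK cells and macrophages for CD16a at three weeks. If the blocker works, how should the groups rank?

You are asking the amount left at a site to report on just one of the processes that set it. Whenever supply or another means of disposal also changes, that amount can point the wrong way. Plant biologists meet this with tagged proteins sent into organelles called peroxisomes. The protein delivers its RNA cargo well yet is barely detectable inside, possibly because it is destroyed or expelled after entry.

Your faint protein would be surface CD16a, which depends on synthesis and internalisation as well as cleavage. The analogy can't supply a ranking, but in this model the combination can lower CD16a on both tumour cell types, even while inhibiting growth. Other controls on the receptor are probably responsible, perhaps responding to engagement or TGF-β. You might wrongly report that the blocker failed.

Make your prediction about blood NK cells, where cetuximab lowers CD16a and the blocker prevents the loss. Collect anticoagulated blood on day 21 from 7–10 mice per group, lyse the red cells and stain cold with a clone that doesn't compete with the blocker. Score the CD16a-positive percentage of live CD45⁺CD3⁻NK1.1⁺ singlets. Expect cetuximab alone to fall below isotype, and the combination to exceed cetuximab alone.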